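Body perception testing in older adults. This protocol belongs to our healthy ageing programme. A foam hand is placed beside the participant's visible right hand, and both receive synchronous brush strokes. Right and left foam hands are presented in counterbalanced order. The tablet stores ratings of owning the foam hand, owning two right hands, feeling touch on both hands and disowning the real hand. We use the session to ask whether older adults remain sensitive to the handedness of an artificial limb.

1. Export the four ratings separately. Touch can remain duplicated with a wrong-sided hand even as ownership declines, so a combined score could make intact sensitivity look like a loss with age.
2. Make side-neutral ownership of the foam hand the primary outcome. Participants might deny having "two right hands" simply because the model is a left.
3. Run a paired t-test on right-model versus left-model ownership, so that each person serves as their own control. Start planning at about 25 people, since the expected effect is moderate.
4. Keep participants who report strong touch on the left model. That response is expected and does not mean that they own it or misunderstood.
5. Test each person's ownership difference minus their touch difference against zero before reporting a dissociation. One significant and one nonsignificant result do not establish it.
6. Pilot both outcomes in this age group. Evidence for preserved touch is thin, and calling it unchanged requires an equivalence test.
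7. Review real-hand disownership, because an extra hand implies that the real one is still owned.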